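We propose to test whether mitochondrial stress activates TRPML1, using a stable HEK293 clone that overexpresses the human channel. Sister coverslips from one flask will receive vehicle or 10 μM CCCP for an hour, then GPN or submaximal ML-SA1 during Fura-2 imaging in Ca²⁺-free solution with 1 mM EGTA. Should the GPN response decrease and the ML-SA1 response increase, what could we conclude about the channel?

Review: Variable transfection would be the obvious complaint, but sister cultures of a stable clone answer it. The point to consider is that your two probes draw on one supply by different routes, and the treatment regulates only one route. Such probes need not agree. An unregulated route roughly follows the supply, whereas a regulated one can deliver more from less if it opens sufficiently more often.

GPN is your unregulated route, and ML-SA1 works through oxidant-sensitive TRPML1. Anyone assuming that abundant channels make both responses store-limited would dismiss the outcome as inconsistent, and discard evidence for your hypothesis.

State that this divergence is the expected result, overexpression notwithstanding, and that it suggests a tonically active channel. Sensitized gating probably outweighs a partial drain of the store, though the drain is inferred and has not been measured in the lumen. Present baseline-subtracted treated-to-vehicle ratios for both probes. Then add whole-endolysosome recordings, where the pipette fixes luminal composition and CCCP should increase basal current. To test dependence on oxidants, include 5 mM N-acetylcysteine during treatment, which should largely remove that increase in current.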